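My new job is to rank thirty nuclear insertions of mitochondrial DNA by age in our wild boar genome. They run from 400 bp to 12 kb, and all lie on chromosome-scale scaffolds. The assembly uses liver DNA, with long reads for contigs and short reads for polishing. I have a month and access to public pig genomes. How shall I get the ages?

Sorting by mitogenome identity is tempting. But each of these sequences was worked out while a close relative swamped the data, and a heavily outnumbered sequence can end up with its relative's bases. Mitochondrial reads would push identity upwards, so my "youngest" insertions could include old ones, and I might report a recent burst that never occurred.

In pigs, this is probably how a well-placed insertion goes from about 90% to 98% and appears five times too young. Most of my thirty should be fine, but the scaffolds can't tell me which.

So I'll match each locus by its flanks across independent assemblies and record identity to one mitogenome, where I might otherwise just have ticked "present". Any copy several points above its counterparts gets rebuilt from flank-anchored long reads. I'll give age ranges only for corroborated sequences, and list the others as unverified and possibly much older.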